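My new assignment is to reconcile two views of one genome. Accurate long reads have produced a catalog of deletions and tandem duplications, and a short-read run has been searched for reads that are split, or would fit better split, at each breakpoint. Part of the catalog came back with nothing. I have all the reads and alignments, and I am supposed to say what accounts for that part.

I see two questions here. Could a perfect short read reveal the junction, and did we actually obtain any? For unsupported human duplications the usual answers are yes and very few, so assuming repeat identity would mislead me.

Neither question is answerable on a sloppy allele. I'll restrict myself to well-separated events, assemble each haplotype's long reads with 2 kb flanks, and discard any consensus with the wrong event, lingering variants or fewer than three good spanning reads.

For the first question, I'll enumerate read-sized windows over the breakpoint and calculate what fraction prefer a reference altered only by the variant to the plain one. Less than 0.3 is low, and 0.5 or more is high.

For the second, I'll realign the short reads to my consensus and count exact matches across the join. Supported variants will show me what count is normal.

Low fractions implicate sequence similarity, scarce exact reads implicate sequencing, and some loci will have both. Loci with neither send me to the software thresholds. I'll report deletions and duplications separately, claiming nothing about the complex loci I excluded.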